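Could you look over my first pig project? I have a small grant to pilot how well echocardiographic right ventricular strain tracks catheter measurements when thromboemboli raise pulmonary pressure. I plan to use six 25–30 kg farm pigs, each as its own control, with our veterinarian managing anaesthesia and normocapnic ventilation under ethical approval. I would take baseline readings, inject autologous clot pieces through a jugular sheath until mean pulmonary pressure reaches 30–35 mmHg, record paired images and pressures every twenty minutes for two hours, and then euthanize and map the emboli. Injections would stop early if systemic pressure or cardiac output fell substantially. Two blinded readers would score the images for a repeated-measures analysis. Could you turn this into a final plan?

Your design suits a pilot, and its likeliest weak point is getting images good enough for strain. The ventilator that holds carbon dioxide steady also pushes lung between probe and heart, and a pig's keel-shaped chest already makes apical views difficult. You could finish with excellent pressures and a foreshortened right ventricular free wall that neither reader can track. I can't predict how often that would happen, but blinding would not rescue it.

The clots also do more than obstruct. Their platelets release serotonin and thromboxane, so part of the initial pressure rise will probably be constriction that fades. Drift is acceptable because your measurements are paired. However, if pressure then settles, you will have one baseline and a cluster of similar values, which says little about tracking across a range.

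The other concerns seem smaller. Anaesthetic depresses contractility, but steady management by your veterinarian should limit its influence within each pig. The catheter can provoke ectopic beats, which readers would routinely exclude. Autologous clot avoids the reaction pigs can have to foreign particles, and your stopping rule addresses circulatory collapse.

For the final plan, keep your six pigs, anaesthesia and stopping rule. Before embolizing the first animal, confirm in the procedural position, under ventilation, that your software can track the free wall. If transthoracic views fail, use a subxiphoid or transoesophageal approach, arranged and approved beforehand, and keep that view for all six. After baseline, give the clot in small portions, recording simultaneous images and pressures about five minutes after each until you reach 30–35 mmHg. Then record every twenty minutes for two hours, euthanize and map the emboli, and include the stepwise readings in your blinded repeated-measures analysis.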